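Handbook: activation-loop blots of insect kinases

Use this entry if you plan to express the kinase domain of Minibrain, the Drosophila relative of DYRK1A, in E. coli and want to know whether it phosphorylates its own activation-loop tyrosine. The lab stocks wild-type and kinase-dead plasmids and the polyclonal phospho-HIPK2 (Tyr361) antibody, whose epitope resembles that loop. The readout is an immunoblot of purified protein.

A kinase-dead protein lacks autophosphorylation at all of its sites, so its lane goes blank whichever of them an antibody binds. Our two stock constructs therefore cannot identify a residue. This matters because the antibody, when used to report Tyr321 of DYRK1A, still detects Y321F, a mutant that cannot carry phosphate there. That behavior is known for PA5-13045 at 1:500 on blots of truncated rat DYRK1A made in bacteria at 37 °C. It isn't established for Minibrain, so check specificity as follows.

1. Change the target tyrosine to phenylalanine, which cannot accept phosphate.
2. Express this mutant, wild type and kinase-dead protein in the same system, so that the answer applies to your material.
3. Blot equal amounts side by side, so that loading cannot explain a difference.
4. Compare the site mutant with the kinase-dead background. If it gives more signal, treat the antibody as not site-specific, since it is detecting protein that lacks the site.
5. If the mutant gives no signal, confirm that it still autophosphorylates elsewhere before counting this as support for specificity. Changing an activation-loop tyrosine can weaken the whole kinase.
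6. Do not subtract the mutant band from wild type. The mutation might redirect phosphorylation, so the difference does not measure the target site.

Is this sure to settle which residue you are seeing? No. A blank lane from a mutant that has stopped autophosphorylating leaves the question open. You can rely on a mutant band above background as grounds for withholding the residue's name, and on the two stock constructs to ask whether the bacterially made kinase folded into an active form.

Keep the antibody for that job, and record a band found in wild type but missing from kinase-dead protein as "tyrosine autophosphorylation".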